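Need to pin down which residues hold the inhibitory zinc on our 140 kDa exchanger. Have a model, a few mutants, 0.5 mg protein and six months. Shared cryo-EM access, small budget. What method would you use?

I'd use mutagenesis with zinc inhibition curves, which is cheap and tests the inhibitory site's function. Choose six to ten clustered His, Cys, Asp or Glu residues from the model, make alanine singles, then combine the hits. Measure IC50, baseline transport and surface expression in three independent experiments, using cells if possible to save your protein. If an alanine changes nothing, question the model and test other candidates, even if lysine or cysteine there modestly shifts inhibition.

Mutations can act indirectly, and some sites tolerate losing a ligand, so spend about 0.1 mg on an early cryo-EM screen. If the particles look good, collect with and without zinc. You'll need roughly 3 Å to assign ligands, and the mutants to support the density's identity.

If the grids aren't promising by month two, drop them and test whether cysteine substitutions at your hits restore inhibition. Cysteine can create new contacts, so those assignments stay provisional.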